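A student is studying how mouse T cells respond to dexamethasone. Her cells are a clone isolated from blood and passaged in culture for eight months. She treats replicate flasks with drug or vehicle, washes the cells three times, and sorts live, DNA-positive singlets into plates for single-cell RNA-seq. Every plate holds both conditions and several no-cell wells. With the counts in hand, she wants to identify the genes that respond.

Begin with what could have entered each droplet. In freshly drawn blood, red cells and reticulocytes that survive lysis can accompany a leukocyte through a DNA gate because they have no nucleus. A large minority of wells may then contain globin, which calls for a per-well score used as a covariate.

These cells, however, have been passaged for eight months. Red cells cannot divide and T cells do not produce them, so any from the original bleed are long gone. No globin term is needed, and the ordinary analysis applies.

A gene's expected count is then the well's depth multiplied by that gene's share of the T cell's RNA. The share depends on treatment and on variation among flasks and cells, which leads to these steps.

1. Failed sorts and damaged cells give poor libraries. Remove wells with low counts, few genes or a high mitochondrial fraction, using the observed distributions and the no-cell wells to set limits.
2. Depth varies for technical reasons. Normalise and log-transform the counts, then inspect principal components for plate and cell-cycle structure.
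3. Treatment was applied to flasks, so flasks are the replicates. Sum the raw counts of the passing cells from each flask, and drop genes with too few counts to test.
4. Replicates vary more than counting noise alone predicts. Fit a negative binomial model in which log(expected count) = log(effective library size) + baseline + treatment effect. Add a batch term if the flasks were prepared in separate rounds.
5. Thousands of genes are tested, so apply the Benjamini–Hochberg correction. Report fold changes with adjusted p-values, and check that the leading genes behave consistently across flasks.

The student can read the treatment coefficient in the usual way, as this clone's response to dexamethasone.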